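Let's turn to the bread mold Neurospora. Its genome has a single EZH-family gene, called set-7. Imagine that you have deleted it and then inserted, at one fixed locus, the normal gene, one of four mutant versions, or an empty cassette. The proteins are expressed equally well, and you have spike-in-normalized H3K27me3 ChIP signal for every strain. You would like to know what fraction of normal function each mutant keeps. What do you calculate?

Subtract the empty-cassette signal from everything, then divide each mutant by the corrected wild type. That ordinary calculation is right here.

You would need more care if a paralog could fill the vacancy. In human cells, EZH1 can climb when EZH2 is lost and subside when even inactive EZH2 returns, so there you set zero with a catalytically dead rescue. But remember that our mold has just one gene in this family. No relative takes over in the deletion strain, and the empty cassette gives you a fair baseline.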